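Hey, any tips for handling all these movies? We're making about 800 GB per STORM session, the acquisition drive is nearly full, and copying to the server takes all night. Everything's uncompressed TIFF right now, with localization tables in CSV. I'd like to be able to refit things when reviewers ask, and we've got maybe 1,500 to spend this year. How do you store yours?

I'd keep the raw movies but compress them losslessly, using Zstandard in TIFF or Zarr. Expect roughly twofold savings, and check that one movie comes back pixel for pixel and opens in your fitter. Script this to run before copying, and clear the acquisition drive only after checksums match. Crop to the illuminated area when acquiring, and swap CSV for Parquet or HDF5.

Ask about institutional tape storage first. Otherwise, spend the money on about four 20 TB drives as two separately stored copies, enough for roughly 100 compressed sessions. Check your network too, since 800 GB should take two to three hours over gigabit.

Archive calibrations, camera settings and fitting parameters beside each movie so you can refit, and delete failed runs weekly.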